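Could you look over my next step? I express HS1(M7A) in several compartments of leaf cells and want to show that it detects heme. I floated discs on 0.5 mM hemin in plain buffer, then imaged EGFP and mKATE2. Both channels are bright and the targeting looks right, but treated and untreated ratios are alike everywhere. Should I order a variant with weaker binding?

Keep your construct for now. A hemin bath can leave a good sensor unmoved, even in the cytosol, so you have no evidence of saturation. Poor uptake is the likely explanation, though it is unproven, and surfactants are an untested fix.

1. Let the leaf make the extra heme. Float discs from equally aged leaves on 0, 0.5, 1 and 2 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4, for a day in the dark.
2. Inhibit synthesis in another set with 0, 125, 250 and 500 µM gabaculine for a day, going higher if necessary.
3. Calculate summed EGFP over summed mKATE2 per region, and compare each construct with its own mock. Heme quenches EGFP, so ALA should push ratios down and gabaculine should push them up.
4. Judge this in cytosol, plastids and mitochondria, since nuclei show little response. Confirm that baseline ratios do not track expression.

Not every lab sees the same thing, so repeat your hemin treatment in that run. If only ALA works, suspect delivery.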